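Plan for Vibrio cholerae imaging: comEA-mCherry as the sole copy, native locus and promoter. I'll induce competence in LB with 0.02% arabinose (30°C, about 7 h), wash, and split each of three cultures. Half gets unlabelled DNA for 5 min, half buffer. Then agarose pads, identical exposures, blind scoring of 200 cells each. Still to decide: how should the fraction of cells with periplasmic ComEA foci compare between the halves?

ComEA is a soluble DNA-binding protein that diffuses around the periplasm, so without DNA the fusion should outline the cell fairly evenly. When the competence pilus brings DNA across the outer membrane, many ComEA molecules bind it and gather into a bright spot. This takes only minutes, so 5 min plus mounting time should be enough.

Could the mCherry tag produce the spots itself? It is essentially monomeric and is expressed here from the single native locus. Both halves also come from the same culture, so any aggregates formed during the 7 h induction will be equally common in each. A tag effect triggered by DNA would still depend on ComEA first collecting on that DNA, which is the event being scored. The tag therefore shouldn't change the comparison.

I expect a clearly higher fraction of cells with foci in the DNA half of all three cultures, typically with one or a few spots per positive cell. Buffer-treated cells should mostly show a smooth rim, with occasional foci from DNA released by lysed cells.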